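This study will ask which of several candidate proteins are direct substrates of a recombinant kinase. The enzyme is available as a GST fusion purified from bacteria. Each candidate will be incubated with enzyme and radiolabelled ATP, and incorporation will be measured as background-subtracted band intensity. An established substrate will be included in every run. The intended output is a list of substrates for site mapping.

**Primary comparison.** Substrate assignments will rest on enzyme from which GST has been cleaved, or in which a small tag replaces it. This enzyme and the fusion will be assayed in parallel on every candidate and on the established substrate. Molar enzyme concentrations will be equal, and only signals below saturation will be analysed.

**Rationale.** A fusion can pass its positive control while labelling an additional protein. With human VRK1, GST removal makes radiolabelling of free histone H3 undetectable but does not alter that of BAF. Replication cannot expose such an effect, because each replicate uses the same fusion design. Its extent among other kinases is not established, so ours will be checked directly.

**Interpretation.** We will first confirm that both forms label the established substrate comparably, since a general loss of activity would make a missing candidate band uninformative. A candidate signal lost selectively will be reported as dependent on the GST preparation.

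**Selection.** Every new signal will be attributed to the fusion preparation by default. Candidates will advance to site mapping once GST-free enzyme also labels them.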